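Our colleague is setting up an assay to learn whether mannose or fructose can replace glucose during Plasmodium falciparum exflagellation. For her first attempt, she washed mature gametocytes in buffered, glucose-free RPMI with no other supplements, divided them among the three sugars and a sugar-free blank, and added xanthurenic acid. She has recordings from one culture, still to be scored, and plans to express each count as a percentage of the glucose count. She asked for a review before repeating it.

The most valuable change is to include about 0.1% human serum throughout washing and activation. Without serum, exflagellation varies widely even with ample glucose, apparently because an unidentified serum component helps. Her percentages would have an unstable denominator, and a usable sugar could look ineffective. One good recording would not rule this out.

Returning to 10% serum would introduce about 500 µM glucose. The response is half-maximal around 100 µM and saturates around 300 µM, so even the blank could respond fully. At 0.1%, serum brings only about 5 µM.

She should repeat the work as follows.

1. Establish the serum level first, testing dilutions from 10% to 0.1%, plus zero, with and without glucose in three or more independent cultures. Accept a level at which glucose reliably restores full activity and the blank stays inactive. Support for 0.1% comes from just one strain, so her strain and pool need this check.
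2. If 0.1% passes, mix 10 µL serum into each 10 mL of buffered, glucose-free RPMI without Albumax. Divide it into a blank and portions containing each sugar at 11.1 mM. Check the alternative sugars for glucose, since 1% contamination would add about 110 µM.
3. Wash the cells three times at 37°C in their assigned medium, quickly and for equal times, to limit ATP loss.
4. Add 100 µM xanthurenic acid at room temperature and count centres after 20 minutes. Rounding alone does not count, because it occurs without glucose.
5. Normalise to the same culture in glucose and 10% serum. Also restore glucose to some blank cells at activation to check that they tolerated washing.
6. Calculate stray glucose as serum fraction × serum glucose + culture glucose × r³, with r the fraction remaining per wash. Verify that it falls well below the rise of a four-parameter curve fitted over 0 to 0.1 g/L glucose.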